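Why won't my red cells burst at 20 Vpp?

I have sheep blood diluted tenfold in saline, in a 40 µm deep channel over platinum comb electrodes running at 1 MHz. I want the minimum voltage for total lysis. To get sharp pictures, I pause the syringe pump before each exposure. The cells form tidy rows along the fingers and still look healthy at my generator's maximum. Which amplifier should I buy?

Best answer: Try leaving the pump on first. Those rows form because negative dielectrophoresis parks resting cells on the electrode centres, where the field is weak. Flow drags them across the strong-field edges, so your present voltage may suffice.

Pump at 1–2 mm/s, apply 20 Vpp, and wait several channel transit times, watching for overheating. Lysis is complete when cells keep entering, none leave, and none accumulate inside. Drop about 1 V per run until survivors emerge. Repeat at each speed you need, because faster flow requires more voltage.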